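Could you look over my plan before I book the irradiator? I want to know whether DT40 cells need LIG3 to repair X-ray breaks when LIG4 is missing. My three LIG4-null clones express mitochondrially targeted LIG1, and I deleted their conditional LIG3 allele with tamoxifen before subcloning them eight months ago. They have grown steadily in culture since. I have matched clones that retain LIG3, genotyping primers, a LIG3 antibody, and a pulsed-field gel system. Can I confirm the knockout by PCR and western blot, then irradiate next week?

Most people would start with PCR and a blot, and for your clones that is the right choice.

The blot becomes misleading in the days just after LIG3 deletion in DT40. Extract ligation collapses by days 2 to 3 while the band lingers, and unrescued cells begin apoptosis around day 4. Those experiments must be timed by plasmid joining in whole-cell extracts, which mainly reports LIG3 even though LIG1 and LIG4 repair breaks in living cells. Reports from other labs are mixed, so compare band and activity yourself if you ever use fresh inductions.

Your deletion happened eight months ago. Growth has long since diluted the original protein, and mitochondrial LIG1 keeps the cells alive, so you have no window to find. Proceed as follows.

1. Genotype each clone, confirming that the deleted allele is present and the intact conditional allele is absent.
2. Blot the clones beside a LIG3-positive sample, with a loading control. If a confirmed null shows a band, check the antibody's specificity.
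3. Grow all lines to a similar density in exponential phase, and check their viability and cell cycle profiles.
4. Irradiate on ice, keeping unirradiated and time-zero samples. Include a dose series for each line to calibrate the gel signal.
5. Return the cells to warm medium and sample over several hours, for example at 0.5, 1, 2, 4, and 8 hours. Watch for apoptotic fragmentation at the later times.
6. Run the gels and divide the DNA signal in each lane by the signal in lane plus well. Subtract the unirradiated background and convert to equivalent dose.
7. Repeat on separate days and compare the repair curves with those of your matched clones.

If the curves agree, LIG3 is dispensable under these conditions, with LIG1 the likely source of the remaining joining. Go ahead and book the irradiator.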